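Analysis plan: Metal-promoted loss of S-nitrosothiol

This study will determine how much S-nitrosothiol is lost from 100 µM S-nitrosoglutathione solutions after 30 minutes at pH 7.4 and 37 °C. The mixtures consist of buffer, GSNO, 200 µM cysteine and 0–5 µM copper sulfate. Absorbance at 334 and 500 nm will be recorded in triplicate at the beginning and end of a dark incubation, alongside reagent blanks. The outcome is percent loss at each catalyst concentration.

Use the ordinary endpoint calculation, 100 × (A_start − A_end)/A_start, where A is blank-corrected A334 − A500.

Late readings become misleading when a thiol meets around 10 µM selenite or more. Secondary products then push absorbance back up after GSNO has gone, and extent must come from the time-course minimum and spectra. These mixtures use trace copper and contain no selenite, so those products cannot form.

The two planned readings therefore answer the question. Summarize the mean loss and standard deviation at each concentration, and compare them with the mixture lacking added copper.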